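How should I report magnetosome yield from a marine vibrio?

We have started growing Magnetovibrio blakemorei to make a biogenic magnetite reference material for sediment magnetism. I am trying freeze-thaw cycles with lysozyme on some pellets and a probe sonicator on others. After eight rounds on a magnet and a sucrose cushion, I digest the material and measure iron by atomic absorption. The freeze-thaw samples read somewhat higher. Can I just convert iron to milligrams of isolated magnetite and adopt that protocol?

The standard conversion is to multiply iron mass by 1.38, but it treats every iron atom as part of an isolated crystal. Your cleanup does not guarantee that. Intact magnetotactic cells can stay with the product through repeated magnetic collection and even a 60% sucrose cushion, bringing unreleased crystals and plenty of other iron. Your higher reading could simply mean that freeze-thawing opens fewer cells.

The most useful thing you can do is count them. For each extraction, use a membrane-permeant DNA dye and count before and after treatment, correcting for volume. Call the after-to-before ratio u. Then work out:

Assayed iron / iron in free magnetosomes = 1 + k × u / [f × (1 − u)].

The term k describes how well cells are recovered compared with free particles, so try 0 through 1. The term f is the proportion of a cell's iron held in magnetite, which may be only 0.25–0.45. If one cell in ten survives and k is 1, you read about 25–45% too high. If one in a hundred survives, you read just 2–4% too high. Don't pick a winner on a gap that this calculation could explain.

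Next, scan plenty of low-magnification electron microscopy fields, since close-ups of crystals easily miss stray vibrios. If you find cells, break and purify the material again before assigning it a mass. I would use cold, pulsed sonication for about 20 minutes, or a homogenizer if your reference needs well-preserved chains.

These percentages come from arithmetic with little direct testing, and f may differ for your species and medium. You can check your own material by thoroughly redisrupting and washing one portion while a matched portion gets only the washes. A larger iron drop as the cells disappear points to carryover.

When lysis is close to complete and the grids show no cells, go ahead and multiply by 1.38.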